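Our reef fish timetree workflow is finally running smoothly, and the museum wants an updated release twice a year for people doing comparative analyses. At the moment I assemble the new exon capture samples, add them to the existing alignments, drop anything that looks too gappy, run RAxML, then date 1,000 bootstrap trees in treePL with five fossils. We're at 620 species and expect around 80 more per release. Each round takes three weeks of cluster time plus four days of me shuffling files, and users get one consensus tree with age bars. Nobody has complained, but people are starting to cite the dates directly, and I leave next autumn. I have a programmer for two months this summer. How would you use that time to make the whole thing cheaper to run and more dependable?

I'd spend the first month building a containerised Snakemake or Nextflow pipeline, with one sample sheet, explicit missing-data thresholds and contamination checks. Define fossil nodes by anchor taxa, and flag large age shifts between releases.

Use two weeks to cut computing. Start searches from the previous tree with new samples placed on it, plus a few independent starts. Try 100 to 200 bootstraps, checking intervals against your last release.

Spend the remainder on handover, with your successor running a release unaided. Give each version a DOI and include the dated replicates so users can propagate sampling uncertainty.

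Since people cite the dates, state that the bars omit most calibration, clock, alignment and filtering uncertainty. Processing can shift branch lengths, and therefore ages, without changing relationships, though your five fossils may limit this. Publish the age ranges from a sensitivity check dropping each fossil, varying smoothing, and trying a fresh codon-aware alignment and three gappiness cutoffs. Repeat it whenever the pipeline changes.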